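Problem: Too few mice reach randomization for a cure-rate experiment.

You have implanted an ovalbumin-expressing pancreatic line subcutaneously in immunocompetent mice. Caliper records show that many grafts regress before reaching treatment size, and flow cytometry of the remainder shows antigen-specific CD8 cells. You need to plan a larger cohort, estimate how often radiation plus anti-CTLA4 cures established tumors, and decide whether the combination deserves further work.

A hasty cure rate could mislead in either of two ways. Using only spontaneous takes describes a selected set of tumors, and injecting more cells may not overcome early CD8 rejection. Suppressing that rejection without controls could make a useful therapy look ineffective, because briefly blocking the implantation response can prevent later cures by this combination.

1. Pilot one dose of validated depleting anti-CD8, such as 2.43, against isotype. Compare take, growth and infiltration. Complete take is possible, but the evidence covers one model in one laboratory.
2. On day 0, implant 2.5–5 million cells and inject 200 µg of antibody intraperitoneally. Dose all arms alike except the undepleted controls, and do not repeat it.
3. Implant enough undepleted controls to allow for rejection, and report their losses.
4. Confirm depletion in blood within a few days, then monitor weekly with a staining antibody that binds despite the depleting one.
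5. Wait about three weeks, extending within humane endpoints if necessary. Expect recovered CD8 cells to infiltrate abundantly and show exhaustion markers, probably driven by continuing antigen exposure.
6. Randomize depleted and undepleted mice separately to therapy or no therapy, matching tumor sizes where possible.
7. In companion tumors, measure CD8 cells per gram and peptide-stimulated interferon gamma. Stain with antigen multimer and for PD-1, CD39, LAG-3, TIGIT, CD44, CD62L, Ki67, CD4 and Foxp3.
8. Compare CD103 on tumor-specific CD8 cells from both groups. This resident population can be missing even when tumor size and antigen-specific counts look normal.
9. Calculate cures divided by mice treated in each group. If cures occur mainly in undepleted mice, suspect the preparation before abandoning the therapy.

Starting this combination three weeks after anti-CD8 has not been tested, so failure is a risk to check. Neither recovered blood counts nor a response to radiation alone replaces the undepleted treated arm.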